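The pulse still climbs, I read, when volunteers face a laboratory social stress test for the second time. Their brooding, however, may not increase at all, possibly because the ordeal is now familiar. Anyone measuring only brooding would think that the test had left them untouched.

Then there is a virus whose yield collapses if an inhibitor of compartment acidification arrives during rapid replication, but ends up normal if the drug is there all along. The cells may compensate. Whatever the mechanisms, both cases show an old challenge leaving less of a mark than a new one.

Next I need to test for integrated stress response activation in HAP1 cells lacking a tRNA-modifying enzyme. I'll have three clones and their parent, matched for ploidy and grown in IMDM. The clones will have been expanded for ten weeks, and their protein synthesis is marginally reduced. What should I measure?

Ten weeks makes this an old challenge too. Enzyme loss corresponds to the ever-present drug, and the standard markers may have gone the way of the brooding, giving me a false negative. I can't reschedule a finished knockout, so I need a sign that persists.

In K562 knockouts, ATF4 translation can be that sign when weak, chronic activation leaves phospho-eIF2α, CHOP and ATF4 target RNAs seemingly untouched. For HAP1 this is only a suspicion, and a big thapsigargin response won't settle it.

I'll check by flow cytometry on four days, using ATF4's upstream open reading frames ahead of a red protein, with GFP from a duplicate promoter as the internal standard. I'll inspect each colour, since falling GFP alone inflates the ratio. If the pathway is active, red/GFP should be raised across clones, and should drop both with enzyme re-expression and with the inhibitor ISRIB, titrated around 500 nM for 24 hours.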